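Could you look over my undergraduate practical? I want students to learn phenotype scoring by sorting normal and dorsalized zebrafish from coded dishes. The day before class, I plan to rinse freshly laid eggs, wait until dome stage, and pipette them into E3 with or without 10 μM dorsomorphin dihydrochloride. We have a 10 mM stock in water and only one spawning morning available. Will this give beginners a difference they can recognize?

Take the chorions off first, or your students may get two dishes that look alike. This dose moderately dorsalizes naked embryos but reportedly does much less to enclosed ones.

Around 3 hours after fertilization, swirl both batches gently in 0.5 mg/mL pronase until chorions begin collapsing. Wash three times with E3, keep the embryos submerged on agarose, and dose at dome as planned. Students should find tail defects the next day.

Only one laboratory has described this difference, without numbers, so keep spare intact embryos in drug and in water for comparison.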